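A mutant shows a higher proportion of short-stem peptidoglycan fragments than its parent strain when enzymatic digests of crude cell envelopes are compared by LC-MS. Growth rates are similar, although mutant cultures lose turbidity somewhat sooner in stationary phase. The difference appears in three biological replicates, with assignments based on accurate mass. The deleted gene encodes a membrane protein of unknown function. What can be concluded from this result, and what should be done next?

The mutant's digests reproducibly contain more material with the masses of short-stem muropeptides. That suggests altered wall processing, but it doesn't yet establish a difference in living cells or a direct role for the protein.

My first suspicion is increased hydrolase activity, given the earlier turbidity loss. Crude envelopes can retain active enzymes, so trimming could occur during growth or during preparation. Differences in harvest phase or digestion efficiency could also shift the proportions.

First, check the existing data. Short-stem ions that coelute exactly with longer species may be in-source fragments. Confirm the main assignments by MS/MS and see which species fall as these rise. Pentapeptide to tetrapeptide conversion suggests D,D-carboxypeptidase activity, while more tripeptide suggests L,D-carboxypeptidase or L,D-transpeptidase activity. If an apparent tripeptide is sugar-free, check which end carries the alanine, since a tetrapeptide that has lost its L-Ala has the same formula and would point to an endopeptidase instead.

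Then compare parent, mutant and a complemented strain in triplicate, at matched exponential and early stationary phases. Split each harvest between your usual preparation and immediate boiling in 4% SDS for 30 minutes, followed by thorough washing and sacculus purification. Check that digestion solubilises similar proportions of each.

If the difference disappears, suspect trimming after harvest or material outside the sacculus. If it persists and complementation reverses it, the gene affects wall composition, and autolysis assays and zymography are sensible next steps. If complementation fails, check expression, polar effects and secondary mutations.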